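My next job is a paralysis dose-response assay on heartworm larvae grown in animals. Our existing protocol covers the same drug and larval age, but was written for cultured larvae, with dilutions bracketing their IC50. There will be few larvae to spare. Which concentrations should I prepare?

A quick run with the old dilutions could wrongly label the drug inactive. Host-reared heartworm larvae can be over a hundredfold less sensitive, as they are to moxidectin. Culture may leave larvae frail, or host passage and recovery may select the toughest.

I will compare a few age-matched larvae from each source for six days, using vehicle and 1, 10, 100 and about 300 times the cultured IC50, skipping doses that precipitate. If host-reared immotility never reaches half, I will report the IC50 as above the highest usable dose. Otherwise, I will centre my series on the crossing.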